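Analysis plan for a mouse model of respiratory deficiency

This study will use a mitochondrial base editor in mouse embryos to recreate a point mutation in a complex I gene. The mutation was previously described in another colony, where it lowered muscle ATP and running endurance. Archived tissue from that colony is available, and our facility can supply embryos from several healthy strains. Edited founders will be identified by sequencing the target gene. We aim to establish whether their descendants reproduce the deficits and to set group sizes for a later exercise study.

We will assume the published effect only after matching the mitochondrial background. Confirming the edit is insufficient, because a harmless variant in another mitochondrial gene can determine the outcome. In flies, CoI T300I is heat-lethal with CoIII leucine 109 but rescued by proline. That single pair does not establish such an interaction in mice, so we will check directly.

Before editing, we will sequence the entire mtDNA coding region of the archived tissue and our candidate egg donors, regardless of strain names. We will use the original maternal lineage or its closest match and record any remaining differences. Breeding will follow the female line, since sires cannot restore a missing variant.

Edited lines will be resequenced to verify the haplotype, exclude unintended mitochondrial edits and confirm a mutant fraction comparable to the original. Controls will share their maternal lineage and nuclear background. A pilot of ATP and endurance will determine group sizes. If deficits are absent, we will examine residual mtDNA differences first, then nuclear background, before reporting a failure to replicate.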